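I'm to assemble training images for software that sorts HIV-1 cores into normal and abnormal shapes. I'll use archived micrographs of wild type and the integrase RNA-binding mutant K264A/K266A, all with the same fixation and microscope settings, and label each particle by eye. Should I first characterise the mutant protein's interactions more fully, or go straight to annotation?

The software could learn imaging differences between the sets, but matched preparation and settings largely dispose of that worry. What makes me pause is the name "RNA-binding mutant". A change named for one lost function may disable others built from the same parts, and then the name supplies a false explanation.

That is a live issue for these lysines. They are needed to bind INI1/SMARCB1 too, and the isolated mutant domain loses both interactions about equally. If I were explaining the abnormal cores, I'd have to assay both, and couldn't single out RNA.

But my labels describe shape. Lost INI1 binding may well contribute to some of these cores, and I'd label each one exactly the same if it did. No binding result could alter the training set.

I'll go straight to annotation, label particles by appearance, and hold back whole micrographs for testing.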